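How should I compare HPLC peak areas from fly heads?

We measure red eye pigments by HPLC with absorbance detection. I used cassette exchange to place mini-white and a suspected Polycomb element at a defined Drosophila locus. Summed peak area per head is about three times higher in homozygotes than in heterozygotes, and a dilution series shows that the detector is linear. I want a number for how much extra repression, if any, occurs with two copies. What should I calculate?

Exchange a cassette lacking your element into that same locus, in the same orientation, and measure its heterozygotes and homozygotes too. Your threefold rise can only be interpreted against that line.

A linear detector tells you that peak area tracks pigment. It doesn't tell you that pigment tracks copy number. Depending on location, plain mini-white can give anything from about double to roughly ten times as much in homozygotes. Those bounds rest on little evidence, which is another reason to check your own locus. Comparing your result with a theoretical twofold rise could turn real silencing into apparent activation.

Once you have the control, proceed as follows.

1. Collect all four genotypes at one age and of one sex. Run independent extracts of 30 to 50 heads, integrating the same peaks throughout.
2. For each zygosity, divide control area per head by test area per head. This is the repression index, with values over 1 showing repression and values under 1 showing activation.
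3. Divide the test line's heterozygote/homozygote ratio by the control's heterozygote/homozygote ratio. This is your pairing-sensitive silencing score. Were the control to rise ninefold, you would get (1/3)/(1/9) = 3. Were it to triple, you would get 1, meaning little or no such silencing.
4. Propagate the errors of all four means to see whether the score is clearly above 1. Publish the areas and both indices so readers can tell which zygosity changed. Peaks barely above noise make the score unreliable.
5. Move both cassettes into a Polycomb mutant background. Dependence on Polycomb should raise pigment only in the test line. Include cassette homozygotes, as heterozygotes may not respond.

Try further defined loci, each with its own empty cassette, before making a general claim either way. HPLC still measures reporter output in adult eyes, so the element's native role needs separate experiments.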